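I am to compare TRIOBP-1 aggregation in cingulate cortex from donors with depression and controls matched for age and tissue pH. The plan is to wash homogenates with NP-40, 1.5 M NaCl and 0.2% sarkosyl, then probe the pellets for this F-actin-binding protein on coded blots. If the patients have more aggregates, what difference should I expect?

I would be converting an entire recovered fraction into an amount of one thing. Anything else recovered with it gets the same name, and a rare target can be swamped. Heating coated nanotubes in oxygen has this weakness: the lost weight is called polymer, but probably includes burnt tube as well.

My equivalent of the tube is probably ordinary TRIOBP-1 on actin, which withstands these washes. That suggests an inflated signal in everyone, without telling me which group will be higher. The particular fact to remember, though thinly supported, is that patient pellets can hold about half the control signal despite more frequent aggregates. I could reach exactly the wrong conclusion.

So a decrease wouldn't surprise me, and I'd report it as possible loss of cytoskeleton-bound protein. For aggregation I need a second preparation, taken through 0.5% Triton, 1.6 M sucrose, overnight 1 M NaCl with DNase, and 0.5% sarkosyl twice. After confirming that it strips out actin and keeps a known aggregate, I'll compare how many donors in each group retain a band.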